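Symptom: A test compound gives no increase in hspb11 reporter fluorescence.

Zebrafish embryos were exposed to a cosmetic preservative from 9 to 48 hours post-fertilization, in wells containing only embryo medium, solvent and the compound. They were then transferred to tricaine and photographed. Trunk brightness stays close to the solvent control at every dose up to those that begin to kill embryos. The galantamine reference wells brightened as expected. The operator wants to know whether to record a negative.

Assessment: A flat result is misleading when embryos are anesthetized during the stimulus. The reporter seems to depend on muscle hyperactivity, so tricaine can silence its response to chemicals, or to an hour of mild heat. In this run, tricaine came only after exposure had ended. The muscles were free to respond throughout, and the reference wells show that the assay was working. The negative can be taken at face value.

Action: Complete the routine analysis. For each concentration, divide mean trunk fluorescence by the mean of the solvent controls. Compare these ratios with your preset threshold, such as 1.5-fold, which should lie above control variability. Look at each dose, because a response can peak in the middle of a series. If none reaches the threshold, record no induction over the tested range and list the lethal concentrations alongside. There is no reason to rerun the plate with different anesthesia.

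Reporting: Limit the conclusion to this reporter. A substance can impair movement without overexciting muscle, so the result does not rule out motor toxicity.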